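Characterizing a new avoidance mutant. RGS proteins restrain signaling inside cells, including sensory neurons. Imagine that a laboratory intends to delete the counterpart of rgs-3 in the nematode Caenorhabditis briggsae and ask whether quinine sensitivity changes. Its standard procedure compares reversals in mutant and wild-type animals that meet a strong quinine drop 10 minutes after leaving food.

In C. elegans, rgs-3 mutants avoid strong quinine poorly at 10 minutes off food, yet by 30 avoid it normally and are hypersensitive to dilute quinine. Should C. briggsae behave similarly, the standard procedure would reveal only the temporary defect.

First test mutant and wild type with strong and dilute quinine at 10, 30 and 60 minutes. If their difference emerges, vanishes or flips beyond sampling noise, run both doses at 10, 30, 45 and 60 minutes for every strain. If it holds at both doses, retain one matched wait and report it with the dose.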